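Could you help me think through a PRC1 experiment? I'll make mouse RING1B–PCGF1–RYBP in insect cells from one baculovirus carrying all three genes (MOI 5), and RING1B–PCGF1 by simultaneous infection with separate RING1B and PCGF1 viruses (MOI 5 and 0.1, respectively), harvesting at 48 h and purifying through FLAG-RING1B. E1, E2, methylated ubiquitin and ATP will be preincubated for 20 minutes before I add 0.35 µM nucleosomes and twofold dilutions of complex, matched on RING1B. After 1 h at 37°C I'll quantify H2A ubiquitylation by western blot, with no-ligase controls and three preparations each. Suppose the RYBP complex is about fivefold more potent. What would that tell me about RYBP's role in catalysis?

Let's write down what we want to compare: the same RING1B–PCGF1 core, with and without RYBP. Matching on RING1B achieves that only if a similar fraction of it carries PCGF1 in both preparations, because RING1B alone is a poor nucleosomal ligase.

With the three-gene virus, essentially every infected cell makes all three proteins. With separate viruses, Poisson statistics tell us that MOI 5 reaches about 99% of cells, while MOI 0.1 reaches about 10%. So roughly nine in ten cells making RING1B initially receive no PCGF1 virus. Could secondary spread repair that? Probably only slightly, because by the time progeny virus is abundant, the other cells are well into their own infection and resist superinfection.

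Now we pull on FLAG, which collects RING1B whether or not it has a partner. Some unpartnered protein may be lost as aggregate, enriching the heterodimer, but we cannot count on that. To explain a fivefold difference, we need only about 20% PCGF1 occupancy against nearly full occupancy in the RYBP complex. Our rough starting estimate is 10%, so this effect could readily account for everything. The dilution series would shift just as it would for real stimulation, and three preparations would reproduce the same bias.

The fivefold result would therefore tell us little about RYBP's role in catalysis. RYBP may well stimulate the enzyme, but a shortage of intact core in the comparison sample is likely to explain much or all of this gap. We should measure PCGF1 relative to RING1B in both preparations, then remake the dimer from one two-gene virus, or with both viruses at MOI 5. After isolating the heterodimer through a PCGF1 tag or gel filtration, we can split one batch and add purified RYBP or buffer. Faster initial ubiquitylation at equal intact core would show stimulation, although separating better nucleosome binding from faster transfer would take further kinetics.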